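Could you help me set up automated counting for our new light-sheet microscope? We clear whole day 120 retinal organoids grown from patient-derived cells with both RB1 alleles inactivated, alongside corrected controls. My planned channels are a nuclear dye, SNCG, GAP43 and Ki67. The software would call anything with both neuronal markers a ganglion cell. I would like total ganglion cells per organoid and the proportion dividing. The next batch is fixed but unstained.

Replace GAP43 with a cone-lineage marker before staining that batch. Without RB1, proliferating cone precursors can stain for SNCG and transcribe GAP43, so your classifier could report tumor cells as dividing neurons. Imaging the whole organoid does not resolve their identity.

First, pilot RXRγ in your corrected controls. It marks some real ganglion cells, so if it discards them, try CRX or OTX2. Make sure your choice labels tumor cells and penetrates to the center, since an unstained cone would pass as a neuron.

Next, segment nuclei in three dimensions and attach SNCG signal to the correct one. Classify SNCG-positive cells as candidate neurons only when that nucleus lacks the cone marker. Keep the others as a cone-like class.

Then export candidates per organoid and the Ki67-positive proportion of each class. For each genotype, report contamination as cone-like cells over all SNCG-positive cells.

Finally, inspect apical candidates, since ganglion cells mostly lie basally, and investigate cycling candidates with a VSX2 progenitor panel. The accuracy of this approach is not established, so compare against single-cell profiles from sister organoids if possible.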